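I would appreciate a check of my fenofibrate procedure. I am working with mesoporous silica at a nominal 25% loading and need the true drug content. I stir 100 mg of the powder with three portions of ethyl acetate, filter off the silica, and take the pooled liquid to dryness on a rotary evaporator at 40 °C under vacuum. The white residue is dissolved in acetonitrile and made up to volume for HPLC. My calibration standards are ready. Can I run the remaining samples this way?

Yes, those evaporator settings suit your assay. Temperature becomes important when the purpose of evaporation is to deposit fenofibrate inside silica. In that job, working at 40 °C under vacuum can leave crystals and slow the release, probably because the solution saturates before the drug is adsorbed. One then evaporates at the atmospheric boiling point and uses vacuum only to finish drying.

Your silica has already been filtered off, and your residue is redissolved before measurement. There are no pores to fill, and crystalline and amorphous fenofibrate give the same HPLC response once in solution.

Carry on at 40 °C under vacuum, lowering the pressure gradually to avoid bumping. Dissolve the residue completely, rinse the walls into the volumetric flask, and dilute into your calibration range. Confirm recovery by taking a known amount of drug through the procedure, and analyze a fourth extract to see whether three are enough. Then calculate percent loading as 100 times the mass of drug found divided by the mass of powder extracted.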